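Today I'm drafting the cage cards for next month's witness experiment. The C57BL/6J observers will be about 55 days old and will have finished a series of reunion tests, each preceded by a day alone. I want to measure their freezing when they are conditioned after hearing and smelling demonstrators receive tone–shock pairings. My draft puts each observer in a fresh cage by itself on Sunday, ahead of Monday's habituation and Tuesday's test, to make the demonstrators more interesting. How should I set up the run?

The Sunday move needs to come off the cards. These are young C57BL/6J mice with repeated 24-hour isolations, and living alone from then until Tuesday would lower their freezing, mostly in their own tone–shock trials. I'd be reducing my readout while trying to strengthen it, and might then call them poor learners.

Perhaps isolation blunts the boost from witnessing distress, or perhaps it lowers conditioning or freezing across the board. I don't need to resolve that to choose the housing.

The observers will stay with their usual cagemates, about four per cage, through Sunday night. On Monday I'll habituate them, give the priming shock and run the first exposure, then put them back together. On Tuesday I'll run the second exposure and test about 15 minutes later. Waiting alone for that short interval is fine.

My scoring sheet will separate the initial tone-only responses, which show socially acquired fear more cleanly, from freezing after direct shocks start. Every card will read, "Keep with cagemates except during procedures."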